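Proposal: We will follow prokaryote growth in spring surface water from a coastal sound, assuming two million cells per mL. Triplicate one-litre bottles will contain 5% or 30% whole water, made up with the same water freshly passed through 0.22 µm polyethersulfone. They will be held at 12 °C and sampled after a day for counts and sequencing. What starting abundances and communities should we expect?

Review: Any forecast here depends on how completely one handling step sorts a mixed population. Such steps seldom treat all members equally, so both the numbers and the proportions change. Root microbiologists see this when rinsing removes much of the growth of clumping bacteria, leaving those strains underrated beside dispersed ones.

Your membrane sorts by size and shape, and the cells that it misses go straight into your bottles. Simple proportions, giving 100,000 and 600,000 cells per mL, will be too low, and the surplus would later be read as growth.

Please budget for about a tenth of the prokaryotes remaining in the filtrate. With polyethersulfone, use 12% and a range of 9-15%. That predicts roughly 330,000 and 770,000 cells per mL. In the 5% bottles, about two thirds of the cells will have come through the filter. Expect them to be smaller than average and enriched in Pelagibacterales, small Actinobacteriota and Marine Group II archaea, so your treatments will begin with different communities.

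Measure passage for each water batch, making sure that the cytometer detects dim cells. Add a filtrate-only bottle, and take counts and DNA from every mixture at time zero as your baseline.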